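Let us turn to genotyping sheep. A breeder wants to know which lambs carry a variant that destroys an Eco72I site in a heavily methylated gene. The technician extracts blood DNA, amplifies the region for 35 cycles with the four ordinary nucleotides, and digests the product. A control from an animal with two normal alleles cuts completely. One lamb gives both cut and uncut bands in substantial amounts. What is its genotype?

You may recall that partial cutting by Eco72I can mislead us. When a site carries a methyl group on just one strand, an overnight digest can cut roughly half the molecules, making one population look like two.

But consider what went into this tube. PCR with ordinary nucleotides does not copy methylation, so essentially every molecule is unmethylated, whatever its state in the animal. The control shows that the digest worked. We therefore read the bands in the usual way: one allele has the site, the other lacks it, and the lamb is heterozygous.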